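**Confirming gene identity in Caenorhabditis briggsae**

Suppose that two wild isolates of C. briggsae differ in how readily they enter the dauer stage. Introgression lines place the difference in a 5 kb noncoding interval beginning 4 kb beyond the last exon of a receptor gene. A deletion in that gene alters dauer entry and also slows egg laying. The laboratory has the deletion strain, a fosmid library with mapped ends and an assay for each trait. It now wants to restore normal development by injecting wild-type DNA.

Begin with overlapping fosmids that extend far beyond both ends of the gene. A single clone holding the promoter, gene and mapped interval looks complete, but mapping finds only DNA that differs between the isolates. An essential enhancer that they share is invisible to the cross and may lie tens of kilobases away in either direction.

1. Establish the gene's involvement with independent alleles and complementation tests, so that a failed rescue can be interpreted.
2. Choose clones that together supply roughly 25–40 kb on each side. They must overlap so that they can recombine within the array. Keep the upstream flank long even though the variant is downstream. If the interval falls inside a neighboring gene, include that entire gene.
3. Co-inject the fosmids at about 10 ng/µL each with a fluorescent marker.
4. In parallel, make lines with each fosmid alone, a compact genomic construct and the marker alone, since markers can affect phenotypes.
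5. Assay at least three independent lines per mixture at least three times each. Score dauer entry and egg laying separately, because they may depend on different tissues.
6. If only the combination rescues, shorten each end in turn. Also test the full span with the receptor gene disrupted, since other genes are present.
7. If nothing rescues, extend the span or add complex genomic carrier DNA before rejecting the candidate.

A reporter should be used to suggest where the gene controls dauer entry only if it rescues that trait.

The recommended distances rest on one C. elegans locus. They are not known minima, and the need for each flank has not been established separately. Extra DNA may supply enhancers or simply prevent silencing. Trimming will show how much your own locus requires.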